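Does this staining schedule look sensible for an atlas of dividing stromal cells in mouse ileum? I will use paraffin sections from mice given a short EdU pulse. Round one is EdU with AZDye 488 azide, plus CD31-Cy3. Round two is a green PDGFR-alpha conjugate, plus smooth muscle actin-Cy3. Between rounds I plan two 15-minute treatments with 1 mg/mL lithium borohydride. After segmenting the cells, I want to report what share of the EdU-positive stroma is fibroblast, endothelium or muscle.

Move PDGFR-alpha ahead of the click reaction. In paraffin-embedded mouse intestine, EdU detected with AZDye 488 is still bright after the two treatments you describe. Your second green image would contain both EdU and PDGFR-alpha. Since a whole-cell mask includes the nucleus, a dividing endothelial cell could then pass as PDGFR-alpha-positive. Whether it does depends on how strong the antibody is against the remaining EdU, and on your exposure and cutoff.

The simplest fix is normally to give up green after clicking, at a cost of one channel per later round. If the green conjugate is the one you need, do this:

1. Stain and image PDGFR-alpha and CD31 while the EdU is still unclicked.
2. Bleach for 15 minutes in 1 mg/mL lithium borohydride.
3. Reimage and make sure the antibody signals have gone. Look hardest at the brightest green cells, because anything left there would enter the EdU image.
4. Click the EdU, which still works after borohydride.
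5. Stain actin in Cy3, a channel that bleaching does free, and image it with the EdU.
6. Keep any further markers out of green.

If you later change the dye or preparation and hope to recover the channel, test a spare clicked section that also carries a Cy3 antibody. Image it, run your intended bleach, and return to the same field before adding any stain. Capture it at the original settings and at those planned for the next round. If Cy3 is still visible, repeat with fresh borohydride. The channel is available only if EdU-positive nuclei have dropped to the background of their negative neighbors at the next round's settings.

For this atlas, run PDGFR-alpha and CD31 in round one, and EdU and actin in round two.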